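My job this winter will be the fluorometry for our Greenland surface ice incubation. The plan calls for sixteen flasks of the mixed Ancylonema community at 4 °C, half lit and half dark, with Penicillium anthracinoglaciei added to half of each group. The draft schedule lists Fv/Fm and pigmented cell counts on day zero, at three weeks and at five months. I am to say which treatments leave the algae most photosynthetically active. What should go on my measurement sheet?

Neither scheduled measurement can answer that. By five months at this temperature, these algae keep an Fv/Fm near 0.5 with no measurable photosystem II electron transport, whether or not fungi are added. In darkness with this fungus, most cells even stay pigmented. The lingering signal might come from largely inactive cells or a few active survivors, but neither explanation is proven.

So I need a rapid light curve beside every Fv/Fm, from day zero onwards. I'll dark-adapt each aliquot for at least five minutes and run nine steps of 20 seconds, from 0 to 3,480 µmol photons m⁻² s⁻¹. For each irradiance E, I'll compute rETR = 0.5 × E × (Fm′ − F)/Fm′, then compare each flask's maximum with its starting value.

Before accepting a flat curve, I'll measure a filtered blank and active algae diluted to matching raw fluorescence, and try concentrated cells with gentler steps.

I'll rank treatments by maximum rETR wherever it is measurable. The remaining flasks will go unranked, entered as "variable fluorescence persists, transport undetectable" if they still give an Fv/Fm.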